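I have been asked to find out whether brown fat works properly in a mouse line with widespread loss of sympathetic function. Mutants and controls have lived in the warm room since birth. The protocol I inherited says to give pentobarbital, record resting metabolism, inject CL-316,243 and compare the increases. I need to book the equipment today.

CL bypasses the nerves, but the fat still needs oxygen. Anesthetized, these mutants probably cannot deliver enough, so normal tissue could look badly impaired. That mechanism is unproven, but matching anesthetic doses would not protect me against it.

I'll therefore book cages for conscious recordings at 33 °C. Each mouse gets 90 minutes to adjust, saline to show what handling does, and time to settle before subcutaneous CL at 1 mg/kg. I'll subtract settled baseline expenditure from the sustained response. Before blaming the fat for any shortfall, I'll test its respiration ex vivo.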